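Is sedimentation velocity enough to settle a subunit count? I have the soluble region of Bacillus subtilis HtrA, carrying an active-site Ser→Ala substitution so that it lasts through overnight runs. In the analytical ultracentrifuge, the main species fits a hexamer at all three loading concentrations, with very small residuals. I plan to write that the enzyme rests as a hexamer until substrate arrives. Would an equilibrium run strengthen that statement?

An equilibrium run would refine the mass of your mutant, but your statement concerns the wild type. That substitution can turn a monomeric HtrA ectodomain into a largely hexameric preparation, and an accurate instrument will faithfully report the altered state.

Spend the rotor time on an otherwise identical construct with the serine put back. Purify it natively and verify β-casein cleavage (10 µM each, 37°C). Spin it alongside the mutant without substrate, matching concentrations and buffers and covering roughly pH 6 to 9. Run gels before and after to see whether it really digests itself overnight.

Base your sentence on the intact, active wild type, even if it is a monomer, which is plausible for a Gram-positive ectodomain. Unfolding the mutant to wash out captured peptides is no substitute, as any effect of the alanine itself would remain.

This behavior is documented for just one HtrA, so yours may match its mutant, in which case you can use either. Otherwise, describe the hexamer as mutant-associated, leaving open a role with substrate or at the membrane.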